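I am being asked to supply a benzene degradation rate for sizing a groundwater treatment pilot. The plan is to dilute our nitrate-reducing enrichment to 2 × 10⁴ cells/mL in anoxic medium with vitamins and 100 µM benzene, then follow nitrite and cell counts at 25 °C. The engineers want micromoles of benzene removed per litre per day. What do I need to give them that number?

I need benzene itself, measured by gas chromatography. In one enrichment diluted this way, cells multiply and nitrite reaches roughly 0.5 mM before any benzene goes, then nitrite rises more slowly once degradation starts. Dividing the early nitrite slope by 15 could therefore give the engineers a rate from days when nothing was degraded. Our timing may differ, so I will run benzene-free bottles with the same inoculum and medium, treating any matching nitrite rise as background. I will fit the rate only where measured benzene falls and report the lag separately.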